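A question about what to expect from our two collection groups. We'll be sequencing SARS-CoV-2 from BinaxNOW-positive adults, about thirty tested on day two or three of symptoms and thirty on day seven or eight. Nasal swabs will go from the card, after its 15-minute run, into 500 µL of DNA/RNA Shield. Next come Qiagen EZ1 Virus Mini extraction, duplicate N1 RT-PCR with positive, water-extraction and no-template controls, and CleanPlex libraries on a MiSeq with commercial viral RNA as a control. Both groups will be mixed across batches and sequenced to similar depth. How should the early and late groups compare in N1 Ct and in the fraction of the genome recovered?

The RNA starts in the nose, where viral load usually peaks in the first several days of symptoms and falls by day seven or eight. Requiring a positive antigen test excludes the weakest shedders, especially in the late group, so the gap will be narrower than among unselected patients.

On the card, some material wicks into the strip, and the rest sits in a buffer not designed to preserve RNA. Could too little survive? Antigen-positive swabs typically carry hundreds to many thousands of times the PCR detection limit, the swab retains liquid and cellular debris, and exposure lasts only 15 minutes before Shield inactivates nucleases. Even a tenfold loss would add only about 3.3 cycles, and similar fractional losses in both groups would preserve their Ct difference. Extraction and aliquoting leave more behind, again without favouring either group.

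Surviving RNA may be fragmented, but both N1 and CleanPlex use short amplicons. At the library step, abundant template gives nearly complete coverage, whereas scarce template causes amplicon dropout, roughly beyond Ct 30, which equal sequencing depth cannot repair. Handling losses would therefore mainly affect the already weak samples.

The early group should have lower N1 Ct values, by a rough estimate of three to six cycles, with overlap between groups. Most early samples should yield near-complete genomes, roughly 95% or more. Many late samples should too, but that group should have more partial genomes and lower average recovery, even if the two medians are close.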